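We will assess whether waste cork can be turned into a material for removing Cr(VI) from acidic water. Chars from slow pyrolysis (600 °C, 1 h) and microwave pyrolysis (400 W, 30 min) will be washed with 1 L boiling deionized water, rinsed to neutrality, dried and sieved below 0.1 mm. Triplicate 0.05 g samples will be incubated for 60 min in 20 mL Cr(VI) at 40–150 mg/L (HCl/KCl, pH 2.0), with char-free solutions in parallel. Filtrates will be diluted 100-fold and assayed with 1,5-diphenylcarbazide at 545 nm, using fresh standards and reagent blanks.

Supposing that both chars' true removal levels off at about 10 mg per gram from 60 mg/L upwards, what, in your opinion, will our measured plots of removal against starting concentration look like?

I'll start with the mass balance. The dose is 2.5 g/L, so removing 10 mg/g lowers Cr(VI) by 25 mg/L. Starting at 60–150 mg/L leaves 35–125 mg/L, or 0.35–1.25 mg/L after dilution. That gives absorbances of roughly 0.3–1.0 in a 1 cm cell, each about 0.2 below its char-free control. Acid shouldn't run out, since reducing 0.5 mM chromium would consume about 3.5 mM of the 10 mM available.

Could coloured leachate hide that drop? Understating removal by just 0.5 mg/g would take about 0.01 absorbance after dilution, meaning around 1 in the original filtrate. That is a visibly dark liquid, which I wouldn't expect from boiled-water-washed char in acid, where humic-like material dissolves poorly.

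I also notice that removal is a difference between two larger numbers. A 2% dilution or reading error amounts to roughly 0.5 mg/g at 60 mg/L and 1.2 mg/g at 150 mg/L. That widens the scatter without hiding the plateau. The highest control reads around 1.2, so the standards should confirm linearity up to 1.5 mg/L.

I expect both measured plots to follow the true ones, rising from somewhat below 10 mg/g at 40 mg/L to a plateau near 10 mg/g from 60 mg/L onwards, with wobble of roughly 1 mg/g at the top end. Plotted as percentages, the same results will fall from about 42% at 60 mg/L to 25% at 100 and 17% at 150.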